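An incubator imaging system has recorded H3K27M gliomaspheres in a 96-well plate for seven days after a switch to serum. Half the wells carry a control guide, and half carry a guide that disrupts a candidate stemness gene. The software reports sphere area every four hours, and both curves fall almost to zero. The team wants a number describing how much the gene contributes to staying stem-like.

The recording ends before regrowth could begin. Sphere area reflects early collapse, shared by both genotypes, plus late expansion of rare resistant cells. The second term may carry nearly the whole difference, and it emerges only after weeks of death.

It follows that you need more time and more cells. Keep one million cells per T25 in serum for at least four to five weeks, retaining floaters, then calculate:

Floating spheres per flask = mean spheres per field × flask area ÷ field area.

Profile spheres and attached cells separately, since attached controls can silence the gene.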